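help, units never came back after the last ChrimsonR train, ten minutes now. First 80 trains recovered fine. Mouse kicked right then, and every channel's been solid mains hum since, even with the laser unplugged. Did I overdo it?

Probably not. A kick followed by hum on every channel, with the laser unplugged, points to a loose ground or reference. Light damage wouldn't cause hum.

Leave the probe in place and the laser off. Check the ground and reference wires at the mouse and headstage, and if they sit in a saline well, resubmerge them and top it up. Next, pause acquisition and reseat the headstage and cable, powering down if your system requires it. If the hum persists, put a fresh Ag/AgCl wire in the saline as ground and reference, then try a spare headstage.

If the hum clears but units are missing, the probe probably shifted. Check the headplate and shank, wait 10 to 15 minutes, and sort what follows separately. Your first 80 trains should still be usable.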